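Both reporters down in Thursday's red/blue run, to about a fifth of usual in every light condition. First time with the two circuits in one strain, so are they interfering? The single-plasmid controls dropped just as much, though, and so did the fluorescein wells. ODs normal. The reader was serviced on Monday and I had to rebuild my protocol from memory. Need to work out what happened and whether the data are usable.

This is almost certainly the reader or the rebuilt protocol, and it isn't evidence of interference. The single-plasmid controls fell equally, and fluorescein involves no biology at all. The data are probably usable.

The likely causes, in order, are:

1. The gain is lower. Signal depends steeply on detector gain, so a modest change can cost fivefold. Restore the old value and turn off automatic gain.
2. Another setting differs, such as focal height, top versus bottom reading, bandwidth or integration time. Wrong wavelengths are less likely to hit both channels equally.
3. The service changed the sensitivity or left the optics misaligned. Normal ODs don't exclude this, because absorbance is measured relative to a reference and usually uses a separate detector.

Open a result file from before the service, since these usually record the settings, and compare it with Thursday's. Then read fresh fluorescein, at the usual concentration and in the usual buffer and plate type, under both sets of settings. If the old ones restore the signal, it was the protocol. If it stays low, send the engineer those numbers and ask what was adjusted.

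To judge Thursday's data, check that your dimmest samples sit clearly above the blanks and that replicates agree. If so, subtract blanks, normalise to OD, and use the comparisons and fold changes within that run. Where dark samples are lost in the background, keep the induced values but don't quote fold induction.

For comparison with earlier runs, convert green readings to fluorescein equivalents. Fluorescein won't calibrate a red channel, so express that reporter relative to its single-plasmid control. You can also answer your interference question by comparing the dual strain with those controls under each light condition on Thursday's plate.

Repeat the run only if you need the weak signals that were lost. Once the protocol is right, export a copy and add a red standard such as sulforhodamine 101 to future plates.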